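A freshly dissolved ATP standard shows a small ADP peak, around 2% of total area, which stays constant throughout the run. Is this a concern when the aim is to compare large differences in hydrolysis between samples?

No, that's fine. Around 2% ADP is common in commercial ATP, and a constant level shows that your standard is stable during the run. It won't affect a comparison of large differences in hydrolysis.

Measure a time-zero sample and express ATP loss and ADP formation relative to that. Include ATP in buffer alone for the full incubation to account for any nonenzymatic breakdown. Keep the stock near neutral pH in frozen single-use aliquots, and carry on.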